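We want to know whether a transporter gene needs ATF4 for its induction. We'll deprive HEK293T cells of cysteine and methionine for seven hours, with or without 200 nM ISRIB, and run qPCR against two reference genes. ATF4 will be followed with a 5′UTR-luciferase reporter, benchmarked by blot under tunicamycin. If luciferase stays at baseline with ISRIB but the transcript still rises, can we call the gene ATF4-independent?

Your argument requires that a regulator be out of action, and your evidence for that is a surrogate tested in other circumstances. Whenever a surrogate bottoms out before its target does, the effects of the leftover target get credited to something else.

Here the leftover would be ATF4 protein. Although reporter and blot agree under tunicamycin, cysteine/methionine starvation induces the reporter more weakly, and ISRIB can suppress it entirely while endogenous ATF4 falls only partway. Limited luciferase synthesis, or ATF4's own transcription and turnover, may contribute, but the cause is unresolved. The remaining protein could be driving your transporter while you go hunting for a second pathway.

So that result would not establish independence. Add an ATF4 blot at seven hours, alongside the RNA and luciferase samples, covering fed and starved cells with and without ISRIB. Include a tunicamycin pair to show what full inhibition looks like and confirm that the compound works. Expect the starved, ISRIB-treated band to be intermediate, and use that band for any statement about how much ATF4 you removed. If it is indeed above the fed level, ISRIB has not given you the test you need. Knock out ATF4, confirm its absence by blot under starvation, and ask whether the transcript still rises.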